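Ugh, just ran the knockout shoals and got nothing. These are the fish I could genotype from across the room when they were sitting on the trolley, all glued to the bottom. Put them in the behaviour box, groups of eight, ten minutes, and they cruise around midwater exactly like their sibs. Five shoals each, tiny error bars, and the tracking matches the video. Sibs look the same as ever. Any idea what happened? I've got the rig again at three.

My bet is that the box is sheltering them. On the trolley they were exposed to the open room, and an enclosure can remove the very exposure that a mutant overreacts to. Wild types may behave alike in both places, so normal sibs and tight error bars don't rule this out, and more of the same runs probably won't help.

Before three, replot the first two minutes in 30-second bins, in case a brief dive got averaged away. Then park both genotypes on the trolley in matched tanks, leave for 15 minutes, and film with a phone: uncovered, surrounded and covered with black card but still lit, then uncovered again with positions swapped. Knockouts that rise under cover and drop without it point to exposure. If they stay down, check for tank differences in temperature, flow and water quality, and consider whether they're lethargic or poorly buoyant fish that perk up after handling. Sinking whenever they stop swimming points to buoyancy.

At three, stand the same test tank uncovered on a table in the middle of the room, with the same water depth and groups of eight. Match the box's brightness if you can, since lighting and background could also be responsible. Film from the side for five minutes of acclimation and your usual ten. Alternate genotypes and change the water between runs. Ten shoals will take about three hours. Score all three depth zones, with the shoal as your replicate. If the difference returns, confirm it in both settings with fresh shoals or counterbalanced order, and test the genotype by setting interaction.

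If that gives nothing, the trigger may be people or vibration. Try a card swept over the tank or a small weight dropped onto the bench from a fixed height, and compare recovery time, since both genotypes may dive but only the knockouts stay down. Another day, try single fish in a brightly lit novel tank, which removes the social buffering and can catch a phenotype that enclosed shoals hide.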